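Dear student,

A hurried reader, seeing level dendritic cell counts in inflamed mouse lungs after repeated depletion, would say that the depletion had failed. In fact, conventional dendritic cells fall while inflammatory ones rise within the same count. A total can conceal whatever its members do differently, which brings me to your project.

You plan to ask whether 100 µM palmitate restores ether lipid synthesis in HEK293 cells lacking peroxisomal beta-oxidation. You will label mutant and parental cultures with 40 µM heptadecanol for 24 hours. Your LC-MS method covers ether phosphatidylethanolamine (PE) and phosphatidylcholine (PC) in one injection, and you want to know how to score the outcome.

You too have two populations under one name, and adding them would let either obscure the other. PE and PC are your cell subsets. They needn't move oppositely: a flat PC signal would be enough to make strong PE recovery look mediocre.

In HeLa cells, palmitate almost completely rescues the mutant's ether PE, does nothing for its ether PC, and markedly depresses ether PC labeling in wild type. The reason is uncertain, and I can only suspect that your line will agree, so examine both classes individually.

Check that PE(O-39:7) and PC(O-37:4) are abundant and increase with labeling time. Normalize each to its class standard and protein, and subtract matched cultures given no heptadecanol. Keep PC as your secondary readout, and score rescue by how far the mutant's PE marker rises, alongside both untreated and supplemented parental cells.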